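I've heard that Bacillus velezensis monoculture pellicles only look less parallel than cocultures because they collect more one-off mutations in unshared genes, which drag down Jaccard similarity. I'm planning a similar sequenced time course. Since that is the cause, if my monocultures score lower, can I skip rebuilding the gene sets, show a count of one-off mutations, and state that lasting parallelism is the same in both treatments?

No. Unshared one-off mutations do lower Jaccard similarity by enlarging only the union, but dilution is just the probable explanation for that treatment gap, and a real difference may remain. Losing significance after filtering does not establish equality, and counts cannot show what gap is left. Rebuild the sets from mutations detected at two or more time points, and test both versions by permuting whole populations. If the gap approaches zero, it depended on transients. If it stays similar but loses significance, suspect lower precision. Report both gaps, and claim a lasting difference only with support from the persistent sets.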